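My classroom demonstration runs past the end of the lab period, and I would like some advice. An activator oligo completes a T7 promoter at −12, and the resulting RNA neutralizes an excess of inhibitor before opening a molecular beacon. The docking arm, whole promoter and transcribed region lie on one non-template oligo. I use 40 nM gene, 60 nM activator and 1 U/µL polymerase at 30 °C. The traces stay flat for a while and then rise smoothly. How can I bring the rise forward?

Most people would add polymerase or use less inhibitor, and that is the right approach here. A strand redesign helps when the −12 nick lies in the non-template strand, where it roughly doubles response times. Your non-template strand is one piece, so the nick is already in the template strand, where performance is close to intact.

Start by trying 1, 2 and 4 U/µL polymerase from one batch. If you need more speed, raise the gene toward 100 nM, keeping the activator at least equimolar. Include an activator-free well for each condition, and record onset and half-response times.

Then adjust the inhibitor using half-response time ≈ lag + (free inhibitor + half the beacon concentration)/RNA production rate. This assumes steady transcription and fast one-to-one binding. Lowering the free inhibitor shortens the flat stretch, although it also leaves less protection against background transcription.

Choose a condition that finishes within the period while the activator-free well stays dark. You can keep the oligos you have.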